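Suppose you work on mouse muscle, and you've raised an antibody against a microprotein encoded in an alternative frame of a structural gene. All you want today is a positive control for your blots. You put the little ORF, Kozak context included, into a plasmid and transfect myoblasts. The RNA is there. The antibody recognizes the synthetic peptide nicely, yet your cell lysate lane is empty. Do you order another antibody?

A lane like that can begin with a ribosome that simply keeps going. The small subunit loads near the cap and scans, and at each AUG it has some chance of starting. You've learned that the Kozak context sets that chance, but native sequence much farther upstream can matter too. You left that out, so your antibody may have had nothing to find.

Make two more plasmids. In one, restore the whole transcript ahead of the ORF. In the other, restore it and mutate its AUGs. Blot these beside your original, check that RNA levels are comparable, and include a mutant of the microprotein's start to identify the band.

Won't the restored AUGs steal ribosomes? Yes, but the surrounding sequence can more than repay that loss. The AUG-free version may give you your strongest control.

And don't pick the winner in a test tube. The long leader can win clearly as transfected DNA, narrowly as transfected mRNA, and lose in an extract. We have only slim evidence, from human cells, so your myoblast blot must settle it for mouse.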